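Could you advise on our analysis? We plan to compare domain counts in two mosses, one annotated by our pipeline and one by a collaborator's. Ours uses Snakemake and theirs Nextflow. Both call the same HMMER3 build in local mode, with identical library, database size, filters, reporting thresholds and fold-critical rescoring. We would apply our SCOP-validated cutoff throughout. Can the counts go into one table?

Sharing a cutoff between pipelines raises the question of whether they select their hits differently. If one reports only strong candidates, its errors can look more persuasive on rescoring. That probably helps explain why HMMER3 local needs a fold-critical cutoff roughly 100 to 1,000 times stricter than HMMER2 glocal.

Such a gap requires some difference in searching, scoring or reporting, and yours agree in all three. The workflow manager merely launches the jobs, so a given protein would receive the same hits and scores at either site. Apply your validated cutoff to both outputs and tabulate the counts together.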